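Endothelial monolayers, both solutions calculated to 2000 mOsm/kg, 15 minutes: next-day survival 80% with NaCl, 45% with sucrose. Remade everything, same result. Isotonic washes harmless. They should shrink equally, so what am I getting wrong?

Equal calculated osmolality needn't mean equal damage, and sucrose can be harsher than NaCl on endothelial monolayers. That may not hold everywhere and could partly reflect mismatched solutions, so check yours first. Concentrated sucrose is strongly non-ideal and displaces a lot of water, so 1.7 M in isotonic medium gives well over 3000 mOsm/kg, whereas NaCl stays near its calculated value. Remaking would reproduce that error. Measure both, ideally by vapour pressure and without dilution, or add about 510 g sucrose or 53 g NaCl per kilogram of water. Make both in the same isotonic buffered saline with calcium and magnesium, which the monolayer needs.

If the gap survives matching, the cause is uncertain. Salt may be entering the cells and limiting shrinkage, which calcein imaging would show as volume recovery. Viscous sucrose may also strip cells or rinse away slowly, so look for detachment and try stepping both groups back through 1000 and 500 mOsm/kg with identical timing.

To set a shrinkage limit, run matched series of both solutes and stay below where the more damaging one starts to reduce survival.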